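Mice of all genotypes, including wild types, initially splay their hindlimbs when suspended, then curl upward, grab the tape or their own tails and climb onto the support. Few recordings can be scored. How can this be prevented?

Slip a light, smooth plastic tube over the tail before suspending the mouse, so that it has nothing to grip. A piece about 4 cm long, 1.2 to 1.3 cm in internal diameter and around 1.5 g suits adults. Polycarbonate tubing or a cut syringe barrel works if you smooth the edges. Tail climbing is normal, particularly on a C57BL/6 background.

Let the tube rest at the tail base and attach the tape beyond it. Use about 15 cm of tape, with no loose ends, and keep walls and uprights out of reach. Put padding underneath, use the tube on every animal and clean it between mice.

If you only need to detect overt clasping, keep trials short as well. Start the camera before lifting, record for 10 to 15 seconds, and run three trials with a few minutes of rest between them. Mild neuropathy may take minutes to narrow the spread, so if you suspect it, film six continuous minutes with ethical approval and measure the hindlimb angle at 1 to 2 and 4 to 5 minutes, stopping for distress. Lower any mouse that gets a grip straight away, because successful escapes encourage more attempts.

Some mice will still curl, so decide beforehand to exclude those frames and repeat short trials with less than five usable seconds. Log exclusions by genotype, since weaker mice may curl less. Try the setup on a few wild types first. If climbing persists, hold each mouse by hand at the tail base and score a fixed early window, which may also rescue your existing recordings but can miss mild impairment.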